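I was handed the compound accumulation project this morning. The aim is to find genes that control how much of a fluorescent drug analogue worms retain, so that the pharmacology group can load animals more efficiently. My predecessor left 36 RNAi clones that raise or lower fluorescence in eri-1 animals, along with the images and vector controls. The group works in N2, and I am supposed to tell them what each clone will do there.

My instinct is to scale everything down. But eri-1 also deepens silencing and opens up neurons, so a brightening clone could plausibly dim N2 substantially. I'll forecast mostly weaker effects and a separate handful of reversals. Evidence for this is slim and concerns another dye, so I need both strains measured together.

I'll normalize each to its own vector control, test both directions, and repeat anything whose intervals sit on opposite sides of zero. For those, I'll dilute the RNAi food in eri-1. Getting N2's direction would suggest depth. Failing that, I'll compare gut-only and neuron-only silencing.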